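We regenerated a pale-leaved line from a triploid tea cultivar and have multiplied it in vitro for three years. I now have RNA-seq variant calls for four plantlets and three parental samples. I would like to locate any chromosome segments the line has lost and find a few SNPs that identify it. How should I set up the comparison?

Run four comparisons, each setting one plantlet against the parent. Cultured plantlets can be chimeric or differ in their deletions, so merging them or demanding agreement can conceal a loss carried by most of the line.

Use sites with depth above 10 and more than five reads per allele in every parental sample. Map allele loss along each plantlet's chromosomes wherever coverage is adequate. Let adjacent genes corroborate each other, and compare parental samples to gauge false runs. Put back SNPs discarded for clustering and check whether the remaining heterozygous sites move toward 1/2. Keep weakened alleles too: deletion in a proportion f of cells leaves that copy's unique alleles near (1−f)/(3−f).

Follow up every convincing region, including those found in one plantlet. Sequence two sites in genomic DNA from dozens of plants, covering roots, stems and leaves, with parental controls. This excludes expression effects and reveals prevalence and chimerism. Verify copy loss with digital PCR, and treat boundaries as approximate.

For identifying SNPs, do require all four plantlets to agree, exclude variants in related cultivars, and validate in fresh plants.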